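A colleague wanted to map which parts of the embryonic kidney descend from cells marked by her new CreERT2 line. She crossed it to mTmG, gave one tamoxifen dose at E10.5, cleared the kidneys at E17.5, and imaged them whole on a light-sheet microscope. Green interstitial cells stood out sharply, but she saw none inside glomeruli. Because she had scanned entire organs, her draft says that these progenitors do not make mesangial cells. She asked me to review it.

The usual approach is to pick a bright reporter, image thoroughly, and read unlabeled tissue as unrelated. Its flaw is that no microscope can identify a descendant whose reporter never recombined. After one pulse, Rosa26 reporters can differ more than tenfold in recombination, regardless of brightness. With Wnt2-CreERT2, the dimmer R26R-EYFP marks far more cells than mTmG. Her vivid interstitium therefore cannot vouch for her empty glomeruli.

My main request is that she compare reporters before excluding this fate. She should cross driver heterozygotes to EYFP/mTmG mice, so that littermates inherit one reporter or the other and share a tamoxifen exposure. For each driver-positive embryo, she should dissociate one kidney and use flow cytometry to divide YFP-positive or GFP-positive cells by live cells. The EYFP-to-mTmG ratio varies widely, so it needs calculating within each of several litters. Embryos bred to carry both alleles would strengthen the comparison, provided she has spectral cytometry or filters that separate GFP from YFP.

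The other kidney should go into thick confocal sections, stained with anti-GFP to amplify the signal. This requires single-reporter tissue, because the antibody binds both proteins. She should search for sparse clusters and, for each reporter, divide labeled cells bearing a mesangial marker by all labeled cells. Any new fate needs an independent marker, a check of driver expression at E10.5, and tamoxifen-free controls for leak.

I cannot promise that EYFP will do better with her line. That ranking rests on limited evidence from one driver and regimen, and its mechanism is unknown, so she cannot borrow a correction factor either. Even the better reporter will give only a lower bound on the contribution.

For now, her draft should say, "We detected no mesangial labeling, but incomplete reporter recombination could have concealed a contribution."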